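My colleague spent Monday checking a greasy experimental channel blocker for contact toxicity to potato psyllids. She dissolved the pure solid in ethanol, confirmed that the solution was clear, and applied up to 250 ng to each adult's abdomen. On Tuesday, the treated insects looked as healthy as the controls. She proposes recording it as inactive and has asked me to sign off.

I would first repeat those doses in ethanol containing 0.01% Tween-80, made by diluting a 1% (v/v) stock a hundredfold. A clear solution does not guarantee delivery into the insect. Without surfactant, a lipophilic compound can seem harmless at ten times a dose that would otherwise kill. Keep Tween-80 constant throughout the new series and its control, and run the original preparation alongside with an ethanol control. Killing only with surfactant means formulation was limiting. The benefit is documented for few compounds, so this pairing checks it for hers.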